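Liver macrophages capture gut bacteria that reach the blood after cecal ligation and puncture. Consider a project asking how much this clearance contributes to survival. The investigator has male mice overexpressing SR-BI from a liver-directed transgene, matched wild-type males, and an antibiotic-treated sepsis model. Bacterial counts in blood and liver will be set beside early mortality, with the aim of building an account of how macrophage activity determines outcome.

The customary approach links any clearance defect directly to the extra deaths, overlooking a second difference between the genotypes. Despite negligible adrenal expression of the transgene, these males have nearly empty adrenal lipid stores and make too little corticosterone in sepsis. Clearance and survival are thus measured against unequal hormonal backgrounds.

Check serum corticosterone in both genotypes at 24 hours, matching the time of day. Then divide each genotype between steroids and vehicle, and collect counts and survival in all four groups. Treatment consists of 1.6 mg/kg 6α-methylprednisolone and 40 µg/kg fludrocortisone acetate in 20 mL/kg saline with 3% dimethyl sulfoxide, injected subcutaneously as surgery ends, with half doses on each of the next four days. Try the design at small scale first, because its effect on wild-type animals is unsettled and a gap can narrow through injury to controls.

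Improved survival does not prove a purely adrenal cause, since steroids also suppress inflammation. Build the clearance account only after comparing each treated group with vehicle recipients of the same genotype.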